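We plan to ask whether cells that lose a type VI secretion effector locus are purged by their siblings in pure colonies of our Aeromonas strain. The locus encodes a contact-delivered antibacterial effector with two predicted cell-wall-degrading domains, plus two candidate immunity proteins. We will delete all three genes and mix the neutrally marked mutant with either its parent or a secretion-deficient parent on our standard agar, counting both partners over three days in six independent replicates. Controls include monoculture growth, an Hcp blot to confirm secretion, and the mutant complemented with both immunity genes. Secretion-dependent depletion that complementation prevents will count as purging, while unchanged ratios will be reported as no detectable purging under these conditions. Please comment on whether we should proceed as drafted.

The outcome depends on a race between killing at cell contacts and growth into protected clonal patches. Ten million cells in a spot five millimetres wide have about two square micrometres each, so they touch almost immediately. Ten thousand start roughly 45 micrometres apart and form microcolonies of about a thousand cells before meeting. In that case only mutants at patch borders are exposed, and even a potent effector might barely change the counts. An ordinary dense competition spot avoids this.

Killing could also stall as corpses accumulate or nutrients run out. However, a wall-degrading effector should tend to lyse its victims and clear the interface. Even a modest net loss of half the mutants per hour, sustained for four hours, would shift the ratio sixteenfold, which six replicates should readily resolve. Survivors might later expand at the rim, but counts over three days can distinguish early depletion followed by a plateau or recovery from no depletion at all. The stated criterion does not require extinction.

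The deletion might make the mutant lose for another reason. A growth cost of 2% per doubling over ten doublings shifts the ratio by only about a fifth, and it would also appear against the secretion-deficient parent. Disruption of a neighbouring immunity gene could cause secretion-dependent loss, but restoring the two deleted immunity genes should not rescue that. Retaliation is no concern, because the parent retains immunity to everything the mutant can deliver. Uncertainty over which candidate confers immunity also drops out, since both are removed and restored together.

Finally, the Hcp blot shows that the apparatus works without showing that this effector is delivered. The effector could be poorly expressed on this agar, or the mutant could be protected by envelope repair or immunity encoded elsewhere. These possibilities would undermine a claim that the effector is harmless, but each is compatible with the proposed wording of no detectable purging under these conditions.

The design is very likely to give an interpretable answer in either direction. The work should proceed as drafted.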